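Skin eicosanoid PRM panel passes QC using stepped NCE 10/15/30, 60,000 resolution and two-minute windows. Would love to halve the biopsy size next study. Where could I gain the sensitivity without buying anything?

I'd look at collision energy first. Stepping divides the ions among three energies, and for many eicosanoids 10 and 15 leave much of the precursor intact. If you're on a Q Exactive HF, their spectra often barely change below about NCE 18, so those two steps probably duplicate each other. Check yours by running standards at single NCE values of 10, 18, 20, 22, 24, 27, 32 and 40, adding lower points only if 10 and 18 differ. Then choose each compound's best diagnostic fragment signal, keeping a usable qualifier. Even fragile analytes need at most one setting in the flat range.

After that, I'd try these in order:

- Check whether weak targets reach the maximum injection time. At 60,000 resolution, roughly 110 ms costs little or no cycle time, and your weakest targets may benefit from 200 ms or more.
- Narrow the windows to about a minute if retention is stable. Fewer overlapping targets pay for those longer fills while preserving about ten points per peak.
- Inject more of the extract. Halving the reconstitution volume could offset the smaller biopsy by itself, with the same tissue load on the column as now.
- If your mobile phase contains 0.1% formic acid, test 0.02% acetic acid if you have some. It often improves negative ion response, but recheck retention and isomer separation.

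Before committing, extract pooled skin homogenate at full and half input, about five replicates each, with process blanks. Aim for CVs within 20% and passing ion ratios on your scarcest analytes, because background and handling losses won't halve with the tissue.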